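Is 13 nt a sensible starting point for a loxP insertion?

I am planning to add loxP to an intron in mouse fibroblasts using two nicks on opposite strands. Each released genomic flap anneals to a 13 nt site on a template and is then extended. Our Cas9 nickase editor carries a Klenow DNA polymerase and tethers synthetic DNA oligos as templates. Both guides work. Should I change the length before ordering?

The common approach is to order 13 nt plus a few neighboring lengths, and you should do just that. Transfect each design, sequence across both junctions, and choose the one with the most exact insertions and few indels.

Starting near 30 nt is advice for LINE-1 ORF2p, which can apparently prime on an RNA template's poly(A) tail despite mismatches, making the first-strand junction unreliable with short sites. Your Klenow enzyme copies DNA oligos, so neither ORF2p nor a tailed template is involved. Go ahead with the order.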